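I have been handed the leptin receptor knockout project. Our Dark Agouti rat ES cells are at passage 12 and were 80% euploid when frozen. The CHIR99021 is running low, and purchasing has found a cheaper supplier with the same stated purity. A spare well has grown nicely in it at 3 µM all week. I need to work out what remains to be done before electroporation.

That spare well tells me nothing about chromosomes. CHIR99021 from another supplier can double aneuploidy or worse in about three passages while growth looks normal. My 80% belongs to the old product, so the targeting stock stays frozen for now.

I'll reserve the remaining old compound, thaw one vial, and split it between media differing only in inhibitor source. After at least three passages of about 48 hours, I'll score roughly 55 G-banded metaphases per culture on coded slides. Twenty would reveal only a gross effect.

With p as the euploid fraction and n as metaphases scored, the drop and its 95% interval are p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

I'll switch only if the new culture meets our injection threshold and the interval excludes a 15-point drop, my chosen limit. An unclear answer means more scoring, and failure means reordering the original and using unexposed cells. Evidence on how often suppliers differ is lacking, so this bottle may well pass. Either way, I'll log supplier and lot and karyotype again before injection.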